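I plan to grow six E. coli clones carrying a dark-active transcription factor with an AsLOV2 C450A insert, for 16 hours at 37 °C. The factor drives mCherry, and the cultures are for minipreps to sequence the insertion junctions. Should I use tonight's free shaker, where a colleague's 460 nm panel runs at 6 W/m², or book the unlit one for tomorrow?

You would be giving a supposedly disabled sensor a long dose of its stimulus. Small disabling changes often leave some response, and that misleads whenever the measurement depends on the sensor's state. C450A is such a change: it protects against brief handling light, but a night under that panel can switch a hybrid off. Your pellets may well be pale, and an activity assay would underrate the clones.

However, you are reading DNA. Whichever conformation the protein adopts, the junctions encoding it stay the same, and making less mCherry won't stop the plasmid from replicating. Take tonight's shaker, leave the tubes unwrapped, and prepare and sequence the plasmids as usual.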